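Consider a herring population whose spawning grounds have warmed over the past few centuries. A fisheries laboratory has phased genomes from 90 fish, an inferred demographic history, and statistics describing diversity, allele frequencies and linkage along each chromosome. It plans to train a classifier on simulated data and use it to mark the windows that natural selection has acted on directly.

The training set must include sweeps that are still under way. A classifier that knows only neutrality, completed hard and soft sweeps, and their flanks labels most partial hard sweeps as linked and few as soft, even when they are perfectly centered. The likely reason is that one common haplotype among diverse others also characterizes a completed sweep's flank.

Add four classes: partial hard, partial soft, and a linked counterpart for each. Simulate about 2,000 regions per class under the herring history, with the data's missing-site masks and mispolarization rate. Divide regions into 11 subwindows, placing selection centrally or, for linked classes, in a random flank. Draw partial sweeps' final frequencies uniformly from 0.20 to 0.99, and soft sweeps' starting frequencies up to 0.20. Add iHS and SAFE summaries, normalize each statistic across subwindows, and train a convolutional network.

This should recover most partial hard sweeps at little cost to the original classes, although partial soft sweeps remain difficult. Evidence from different laboratories is mixed, so compare five-class and nine-class confusion matrices on held-out herring simulations.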